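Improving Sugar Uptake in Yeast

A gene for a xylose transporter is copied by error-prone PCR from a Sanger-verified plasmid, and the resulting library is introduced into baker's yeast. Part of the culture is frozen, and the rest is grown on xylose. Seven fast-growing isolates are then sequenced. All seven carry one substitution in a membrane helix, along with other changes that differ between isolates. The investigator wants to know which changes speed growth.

A quick reading would credit the helix substitution, which may do nothing. A template variant too scarce for Sanger sequencing to show can take over a library during amplification or cloning. Its descendants gain different extra mutations and so look independent. Before interpreting the seven, plate the frozen library on glucose, selecting only for the plasmid, and sequence about four random colonies. These, rather than the template, estimate the starting frequency. If they also carry the substitution, treat it as probable background and look first at the changes that differ among isolates.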